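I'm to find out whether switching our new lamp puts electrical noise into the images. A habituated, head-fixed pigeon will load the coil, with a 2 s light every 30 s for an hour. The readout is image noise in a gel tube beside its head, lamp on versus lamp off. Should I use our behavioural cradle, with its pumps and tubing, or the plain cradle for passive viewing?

This gives an animal a long, dull session with nothing to gain. That invites sleep, which probably shrinks averaged brain responses. If I were measuring visual BOLD, I'd withhold water overnight and give a sip with each light, logging the jaw and analysing primary visual tissue.

But sleep can bias a result that way only if the signal depends on the animal's nervous system, and mine comes from gel. The pigeon may well nod off. It will load the coil just the same, and the lamp will emit whatever interference it emits. I'll take the plain cradle, leave the bird's water as usual, and run the lights passively.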